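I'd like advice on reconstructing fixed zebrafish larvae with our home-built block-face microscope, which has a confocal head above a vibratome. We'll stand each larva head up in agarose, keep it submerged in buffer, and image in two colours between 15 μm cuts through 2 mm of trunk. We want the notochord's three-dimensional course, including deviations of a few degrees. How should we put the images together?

Drying and the shrinkage that it brings needn't trouble you, since the block stays under buffer. I would think instead about building a long path out of many short increments. Random errors in the increments partly cancel, but a shared one grows with every addition and ends up looking like part of the path.

Your increments are the notochord's shifts between cuts. Serial two-photon systems, which cut in much the same way, can accumulate a few hundred microns of mainly one-directional drift despite close agreement between neighbouring planes. Blade pressure is probably the reason. I can only suspect it on your rig, but 140 μm over 2 mm would give a false deviation of 4°. Stacking by stage readings would retain that error, while aligning on the larva would erase real deviations.

I would align on spheres placed around the animal, because their sections stay centred on one vertical line however they happen to lie. Stir fluorescent agarose beads about 90 μm across into the embedding medium, and image enough of the surround to include a few hundred per plane, in a colour that you can detect. Fit each bead's centre and uncertainty, discard implausible sizes, and match nearest neighbours from plane to plane, retaining those found in at least two physical sections. Hold one plane fixed and solve for all the other x and y offsets at once, weighting each match by the inverse of its combined variance.

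Plot the offsets against depth to learn whether your rig drifts, and whether it follows the blade. Subtract them, check that a reserved set of beads has no systematic slant, and trace the notochord in that corrected stack.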